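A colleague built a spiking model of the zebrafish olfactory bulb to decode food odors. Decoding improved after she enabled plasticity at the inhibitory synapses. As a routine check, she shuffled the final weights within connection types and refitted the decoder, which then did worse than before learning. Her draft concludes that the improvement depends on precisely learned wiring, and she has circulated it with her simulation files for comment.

The conclusion needs another control. Inhibitory plasticity both raises overall inhibition and apportions it according to each neuron's drive. Shuffling hands those tailored values to the wrong neurons, which can destabilize activity. Falling below the untrained score is a warning of just such damage. It shows that these values need their arrangement, while leaving open whether an ordinary random network with enough inhibition would decode equally well. I recommend the following revision.

First, quantify the balance before and after learning as g = (G_I × τ_I × |V_rest − V_I|)/(G_E × τ_E × |V_rest − V_E|). G is mean peak conductance including weights, τ is decay time, V_rest is resting potential, and V_I and V_E are reversal potentials. If g barely moved, matching it will add little.

Second, and most important, create a bulb that has never learned. Draw its weights from the original distribution, since drawing from the final one would amount to another shuffle. Multiply inhibition by g_trained/g_initial, disable plasticity, and present identical odors. If excitation shifted appreciably too, consider matching the mean of each connection type.

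Third, compare odor-evoked rates, interspike interval variability, pairwise correlations and variance in the leading principal components with those of the trained bulb. Where they disagree, sweep g and select by these statistics. Examine the shuffled bulb in the same way to see whether its activity broke down.

Finally, freeze all four networks, refit every decoder, and report F = (trained − matched)/(trained − initial) on held-out trials, with intervals across seeds.

The matched bulb may regain almost everything, in which case the draft should credit the dynamical regime. A persistent shortfall under comparable dynamics would support her claim. There is little evidence on how widely balance suffices, so she should repeat the analysis with closely similar odor mixtures.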